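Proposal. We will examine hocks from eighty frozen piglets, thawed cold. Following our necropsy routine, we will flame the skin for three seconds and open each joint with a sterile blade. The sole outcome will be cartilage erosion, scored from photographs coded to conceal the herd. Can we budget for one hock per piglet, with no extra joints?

Review. Scorer bias is the obvious concern, but the coding deals with it.

Cutting through briefly heated skin does resemble a known trap. Organisms in sheltered spots probably survive and are carried inside, where they pass for an infection. When thawed piglet joints are cultured, this calls for 70% alcohol before the flame, and for normal-looking joints swabbed first as controls.

That error, however, needs a measurement that responds to stray bacteria. Yours is a photograph of damage done during life, and bacteria introduced by the blade cannot erode cartilage in the moments before it is taken. There is no need for an alcohol step or for contamination controls. Keep the routine, and budget for one hock per piglet.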